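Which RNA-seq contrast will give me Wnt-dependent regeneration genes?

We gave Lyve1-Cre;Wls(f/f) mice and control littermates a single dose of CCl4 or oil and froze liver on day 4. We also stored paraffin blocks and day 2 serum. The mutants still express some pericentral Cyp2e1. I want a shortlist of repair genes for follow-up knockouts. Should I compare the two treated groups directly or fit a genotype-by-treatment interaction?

Accepted answer: Run ALT/AST on that serum and score necrosis in the blocks before paying for sequencing. Either contrast needs comparable starting damage to say anything specific about repair.

Your mutants may look just like their oil-treated counterparts. Prior endothelial Wls deletion can prevent detectable injury from one CCl4 dose even when some hepatocytes stain for Cyp2e1. An interaction term handles baseline expression differences, but it will still flag inflammation and cell-cycle genes that stayed quiet because there was no lesion.

Do check, because the evidence is limited and narrow Cyp2e1 bands do not always mean full protection. Stellate cell Rspo3 deletion, for example, only reduces necrosis. A pilot with an earlier bleed would help catch transient damage.

If injury is absent or unequal, build your shortlist from a new cohort. Give Cdh5-CreERT2;Wls(f/f) and Cre-only mice CCl4, then tamoxifen on three consecutive days. Include oil groups of both genotypes, also given tamoxifen. Confirm similar day 2 enzyme rises, supported by histology and F4/80 infiltrates on days 3–5. Then fit your interaction.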